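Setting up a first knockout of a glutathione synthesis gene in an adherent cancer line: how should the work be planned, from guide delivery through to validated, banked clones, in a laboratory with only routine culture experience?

I'd use Cas9 ribonucleoproteins, which avoid cloning and virus, and allow three months.

1. Confirm the line is mycoplasma-free and grows from single cells.
2. Order three synthetic guides against early shared exons, plus a non-targeting control. GCLM loss lowers glutathione, whereas GCLC loss abolishes synthesis and can kill by apoptosis, which ferrostatin-1 won't prevent.
3. Deliver each with CRISPRMAX, or electroporate if transfection is poor. From then on, include 1 µM ferrostatin-1 for GCLM, or fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol for GCLC. Glutathione alone or its ethyl ester may not suffice. Rescue varies between lines, so check yours by colony formation.
4. Sanger sequence pools after three days, aiming for 70% editing, and freeze backups.
5. Seed five 96-well plates at 0.5 cells per well, marking single colonies early and keeping slow growers.
6. Confirm clones by sequencing, western blot and glutathione assay.
7. Bank three clones across two guides, plus controls, and test-thaw a vial of each.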